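Someone producing a peptide in leaky E. coli would naturally trust an assay that recovers spiked standard. Yet chromatography of acidified reactor liquid can miss nearly all the product, probably because it sits inside membrane vesicles. The free standard never faces that obstacle. A detergent-treated sample on a gel reveals the product.

More generally, a quality check based on freely available material says nothing about material that remains locked up.

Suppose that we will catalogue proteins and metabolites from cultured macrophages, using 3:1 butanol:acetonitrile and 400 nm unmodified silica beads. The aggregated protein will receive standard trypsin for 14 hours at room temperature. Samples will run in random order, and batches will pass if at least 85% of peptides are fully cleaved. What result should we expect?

This acceptance test also inspects only liberated material, so it can pass however much stays trapped. The aggregates probably act as the vesicles do, trypsin replaces the acid extraction, and well-cleaved peptides offer the same false comfort as the spike. Expect batches to pass while missing a fifth or more of attainable identifications.

The supported remedy here is a different digestion, although evidence comes from one cell line. The rapid protocol finds about 25–30% more proteins, despite more missed cleavages.

1. Resuspend beads holding 100 µg of protein in 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide.
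2. Add 10 µg of heat-stable rapid trypsin and shake at 1,000 rpm for 40 minutes at 60 °C.
3. Collect the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.
4. Accept batches on identifications, coverage and reproducibility, keeping missed cleavages secondary.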